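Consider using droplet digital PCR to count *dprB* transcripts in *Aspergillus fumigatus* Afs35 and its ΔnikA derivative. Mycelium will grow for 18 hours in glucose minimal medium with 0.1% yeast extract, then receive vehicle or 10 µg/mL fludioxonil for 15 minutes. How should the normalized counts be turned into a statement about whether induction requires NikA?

Add 0.1 and 1 µg/mL treatments for both strains before calculating anything. Each count is a baseline plus a drug-induced increase. Subtracting each strain's vehicle count leaves increases W(c) for wild type and M(c) for the mutant at concentration c. The share lost without NikA is then D(c) = 1 − M(c)/W(c).

At 10 µg/mL, the mutant partly responds, so D falls below one however precisely you count. At 0.1 and 1 µg/mL, only wild type responds, so D approaches one. Judge dependence at those lower concentrations, provided W is clearly above zero.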